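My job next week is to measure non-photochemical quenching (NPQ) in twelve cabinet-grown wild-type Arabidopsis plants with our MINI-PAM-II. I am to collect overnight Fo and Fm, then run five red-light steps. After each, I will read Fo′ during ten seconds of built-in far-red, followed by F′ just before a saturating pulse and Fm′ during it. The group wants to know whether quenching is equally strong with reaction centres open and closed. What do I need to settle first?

I will be comparing (Fo/Fo′ − 1) × Fm/Fo with Fm/Fm′ − 1, so anything that inflates Fo′ makes open-centre quenching look weaker.

Does far-red brighten our measuring beam? Quite possibly, since it can on this model, and more excitation means more fluorescence. I will toggle it repeatedly at my working settings on an inert fluorescent standard and a non-fluorescent blank.

If either responds, can arithmetic repair it? My guess is yes. I will take off any blank offset, divide everything recorded under far-red by the standard's remaining on/off ratio, and see whether a dimmer standard comes out flat.

Afterwards I still expect the open value to be about a third lower. That difference follows the state of the centres and is not relaxation during reopening. To check my leaves, I will regress Fm/F′ − 1 on Fm/Fm′ − 1, using pairs within a second, with centres almost fully and equally open beforehand. In wild type, the slope matches NPQopen/NPQclosed. Both rely on corrected readings, however, so agreement cannot validate the correction. I will run the standards first.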